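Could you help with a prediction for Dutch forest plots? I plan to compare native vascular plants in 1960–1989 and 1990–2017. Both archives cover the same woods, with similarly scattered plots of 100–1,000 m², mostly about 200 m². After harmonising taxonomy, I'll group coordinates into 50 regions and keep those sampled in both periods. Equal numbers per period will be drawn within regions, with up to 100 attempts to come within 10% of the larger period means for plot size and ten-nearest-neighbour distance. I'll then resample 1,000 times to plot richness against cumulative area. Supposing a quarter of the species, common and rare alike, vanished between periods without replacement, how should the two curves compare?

Your plots span a tenfold size range, which matters because many small, scattered plots usually capture more species than a few large ones of the same total area. To distort the comparison, though, size or spacing would have to differ substantially between periods. Your archives are already similar, and you are balancing regions and matching both quantities. For scale, with a species–area exponent of roughly 0.2–0.3, even a 10% difference in area shifts richness by only about 2–3%, far less than the loss you propose.

The 1990–2017 curve should therefore lie below the 1960–1989 curve throughout, at about 75% of its height. Because common and rare species disappear alike, any sampled area loses about a quarter of its expected species, assuming the survivors keep their distributions. Where the earlier curve reaches 200 species, the later should reach about 150; at 400, about 300.

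Both will rise steeply and then flatten, with the absolute gap widening as area accumulates. On logarithmic axes they should be approximately parallel.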